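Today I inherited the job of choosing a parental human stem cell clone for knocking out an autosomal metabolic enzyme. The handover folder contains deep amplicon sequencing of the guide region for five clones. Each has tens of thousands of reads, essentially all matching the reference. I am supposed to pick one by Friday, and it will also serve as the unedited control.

I should measure target copy number before choosing any clone. A deletion covering a primer site yields no reads, so one intact chromosome looks like two however deeply I sequence. I will run digital PCR on the target exon and its neighbor against an autosomal reference known to have two copies in these cells, checking the assay on verified DNA. Ratios near 1 pass, while 0.5 disqualifies the clone. Otherwise my control could already lack a copy, and a single edit would look homozygous. I will count again after editing.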